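Dear colleague,

To learn whether a protein needs helpers to bind chromosomes, biologists switch on an introduced gene for it, destroy the helpers, and measure binding. But destroying the helpers CBP and p300 can increase the protein's production, possibly concealing weaker binding. The inducer must be adjusted until protein levels match. An intervention, in short, can reach into the assay used to judge it.

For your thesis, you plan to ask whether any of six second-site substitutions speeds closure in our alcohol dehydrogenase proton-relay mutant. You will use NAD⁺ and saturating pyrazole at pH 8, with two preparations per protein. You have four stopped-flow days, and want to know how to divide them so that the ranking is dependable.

Your substitutions could reach into the assay as well. Closure stands where chromosome binding stood, and proton loss from bound pyrazole where protein production stood. With the relay impaired, that loss can set the rate, so closure reads low and improved proton transfer masquerades as faster closing. Here, adjusting the dose won't rescue you, since even unlimited trap cannot accelerate a first-order step after binding.

Spend day one comparing pyrazole, caprate and 4–30 mM trifluoroethanol on the parent mutant and wild type, following tryptophan fluorescence while varying NAD⁺ and trap. Closure, if it comes first, must have the same constants with each. Give the next two days to the variants with the fastest trap, one set of preparations daily. Use the last to check the leaders with a chemically different trap, and rank by globally fitted closing constants.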